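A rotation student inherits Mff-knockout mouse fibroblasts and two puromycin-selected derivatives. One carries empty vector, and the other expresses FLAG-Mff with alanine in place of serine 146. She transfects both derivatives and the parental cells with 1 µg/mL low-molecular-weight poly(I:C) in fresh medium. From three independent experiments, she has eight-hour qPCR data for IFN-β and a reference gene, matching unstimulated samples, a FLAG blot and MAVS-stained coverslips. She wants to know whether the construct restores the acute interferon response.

**Question 1. Does drug selection make this line unsuitable for her test?**

It does not. Trouble can arise when a stable line expresses wild-type Mff, which may become excessively phosphorylated at the AMPK site, serine 146. The protein is then present and supports fission, yet it fails to restore MAVS signaling. Her construct has alanine at that position, and alanine cannot be phosphorylated. That source of false negatives is absent, so she can analyze the data she has without repeating the work by transient transfection.

**Question 2. How should she carry out the analysis?**

She follows the ordinary procedure. First, she confirms on the blot that the construct is expressed. Second, she checks that the reference gene is steady across conditions and calculates ΔCt for each sample as the IFN-β Ct minus the reference Ct. Third, within each experiment, she subtracts the ΔCt of the stimulated empty-vector line to obtain ΔΔCt. Relative expression is then 2^(−ΔΔCt), provided both assays amplify with close to full efficiency. Fourth, she inspects the unstimulated samples to make sure that any increase depends on poly(I:C). Fifth, she compares the lines on the ΔCt scale, counting each independent experiment as one replicate. Finally, she scores coded coverslips for diffuse or punctate MAVS on mitochondria.

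**Question 3. What may she conclude?**

If stimulated IFN-β is reproducibly higher than in the empty-vector line and MAVS has become punctate, she can conclude that the construct rescues the acute response. The parental cells show how complete that rescue is. If IFN-β stays low, she should troubleshoot as usual, including considering a clonal defect, since phosphorylation at residue 146 cannot be responsible. A positive result would not show that normal metabolic regulation has returned, because this protein largely escapes AMPK control, but her question does not require that.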